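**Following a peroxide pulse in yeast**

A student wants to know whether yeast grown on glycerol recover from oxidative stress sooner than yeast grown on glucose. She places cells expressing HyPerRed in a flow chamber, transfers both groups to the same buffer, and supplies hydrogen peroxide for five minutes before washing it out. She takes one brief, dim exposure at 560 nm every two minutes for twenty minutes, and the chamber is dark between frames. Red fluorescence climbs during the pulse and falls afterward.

These traces can be read in the ordinary way, with brightening as sensor oxidation and the later fall as recovery.

A falling HyPerRed trace needs a different reading when blue light shines on the cells for minutes. Bleaching then accumulates and can outweigh the brightening, so fluorescence drops even as peroxide rises. Such recordings must be divided by those of the insensitive C199S variant under matching light. This student's cells receive only a few weak yellow-green exposures, so that source of fading is absent.

Subtract the background and take each cell's median fluorescence in every frame. Divide by the same cell's value before the pulse, giving f(t) = F(t)/F(before). Plot the mean and its uncertainty for each growth condition. For every cell, estimate how long after washout the signal takes to fall halfway from its peak to baseline, and compare those times across independent cultures.

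A shorter time means that the sensor returns to its reduced state sooner. The values describe relative changes and should not be reported as peroxide concentrations.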